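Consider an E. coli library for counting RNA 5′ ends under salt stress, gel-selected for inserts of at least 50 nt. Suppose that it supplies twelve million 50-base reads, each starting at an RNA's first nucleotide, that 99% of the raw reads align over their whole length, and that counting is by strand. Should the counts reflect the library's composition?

Counting depends on a strict qualification, which distorts a census if some genuine class cannot qualify. Ultrasound maps restricted to the brightest microbubbles can lose faint vessels in this way, probably because clutter takes their places. Here the vulnerable class would be short inserts that slip through the gel. Their reads run into 3′ adapter and fail to align, depressing the counts of the loci they came from.

Substantial distortion, however, needs a substantial pool of rejects. With 99% aligning in full, all causes of failure together remove only one read in a hundred. Expect a faithful overall profile, and count the aligned 5′ bases without a rescue step.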